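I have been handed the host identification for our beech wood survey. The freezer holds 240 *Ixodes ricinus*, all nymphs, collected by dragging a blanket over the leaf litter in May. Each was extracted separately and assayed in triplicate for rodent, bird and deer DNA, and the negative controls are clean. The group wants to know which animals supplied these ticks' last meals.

I will read each detection as the last meal and divide each host's detections by all host detections. I would hesitate with questing adults, because larval host DNA can survive two molts and appear alone or beside the nymphal host. Evidence on how often is mixed, so for adults I would check ticks reared on known hosts. But these are all questing nymphs, which have fed only once, as larvae. No older meal exists to confuse me. I will report the results as shares of detected larval meals.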